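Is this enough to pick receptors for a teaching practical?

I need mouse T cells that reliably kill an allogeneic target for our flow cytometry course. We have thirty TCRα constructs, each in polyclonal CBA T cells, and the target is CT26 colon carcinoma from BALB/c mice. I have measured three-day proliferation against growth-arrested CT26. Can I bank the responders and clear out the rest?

Keep them for now. T cells can kill CT26 without measurably multiplying against it, so you might throw away around half your usable constructs. Run BALB/c splenocytes as stimulators alongside CT26, and shortlist anything that significantly beats its own backgrounds and untransduced and vector-only controls in either assay. Then incubate those cells with fluorescent CT26 at 2:1 for 24 hours and stain with propidium iodide. Bank those that outkill control cells and spare a CBA tumor. Evidence here is limited, so check some constructs that fail both screens for killing too.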